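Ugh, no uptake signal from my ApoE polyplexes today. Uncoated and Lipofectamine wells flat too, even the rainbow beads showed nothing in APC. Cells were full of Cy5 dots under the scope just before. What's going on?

It's almost certainly the cytometer, most likely the red laser. Rainbow beads should show up in APC regardless of your transfection, and you saw Cy5 in the cells.

Rerun the beads ungated and check the other red-excited channels, such as APC-Cy7. If all are flat while FITC looks normal, check that the red laser is enabled and warmed up, then restart and run QC. Wrong laser delay can look the same, so prime out bubbles and check the sheath pressure. If only APC is flat, check its voltage, filter (usually around 660/20) and that you're plotting the right parameter. If the beads stay dark, call whoever looks after the instrument.

Meanwhile, keep the cells dark on ice and try another cytometer. Failing that, fix in 2% paraformaldehyde for 15 minutes, wash, refrigerate in the dark and run them tomorrow with identically fixed controls.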